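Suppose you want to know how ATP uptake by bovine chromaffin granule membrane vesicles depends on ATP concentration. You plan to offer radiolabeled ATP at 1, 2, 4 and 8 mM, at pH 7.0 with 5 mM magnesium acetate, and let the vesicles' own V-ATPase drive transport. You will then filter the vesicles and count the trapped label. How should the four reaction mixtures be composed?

Start from what a filter records. Net counts divided by specific activity, time and protein give an uptake rate, v(A, C), which depends on both ATP concentration, A, and external chloride, C.

At each ATP level, uptake passes through a peak as chloride rises. Call its height P(A), and write v(A, C) = P(A) × f(A, C), where f is the fraction of peak uptake reached. A series in one buffer has the shape of P only if f stays constant.

It does not stay constant. The chloride optimum rises almost linearly from about 5 mM at 1 mM ATP to roughly 20 mM at 8 mM ATP. Low chloride therefore shortchanges the high-ATP tubes, while higher chloride pushes the low-ATP tubes past their peak. ATP might interfere with chloride binding or act by lowering free magnesium, but neither explanation is established.

Nor can you saturate the chloride requirement. Uptake nearly vanishes above about 50 mM, and lost membrane potential does not explain that, since most of the potential signal remains. The way to recover P is to keep f near one at every point:

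1. Interpolate between the two optima: C ≈ 5 + (15/7) × (A − 1), in mM. Your four mixtures need about 5, 7, 11 and 20 mM KCl.
2. Equalize the added salt with 15, 13, 9 and 0 mM potassium gluconate, keeping magnesium acetate at 5 mM. Exclude sulfate and phosphate, since either halves uptake at about 3 mM.
3. Hold ATP steady with 0.5 mM creatine phosphate and 10 units of creatine kinase per 0.5 ml. Do not use pyruvate kinase, because about 20 µM phosphoenolpyruvate halves uptake.
4. Subtract a matched blank containing 1 µM concanamycin B from each condition.

Plot the resulting rates against ATP, and list the chloride used beside each point.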